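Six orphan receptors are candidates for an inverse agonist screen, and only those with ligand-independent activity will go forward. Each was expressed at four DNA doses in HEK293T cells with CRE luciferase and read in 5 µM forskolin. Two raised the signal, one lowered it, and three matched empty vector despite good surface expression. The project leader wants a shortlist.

The shortlist depends on what generates the light. Gs stimulates adenylyl cyclase and Gi inhibits it. As a rough model, at receptor dose d and forskolin concentration F,

L = V(F) + d·S(F) − d·I(F),

where V is vector luminescence, and S and I are stimulation and inhibition per unit receptor. Dividing by matched vector gives

Fold = 1 + d[S(F) − I(F)]/V(F).

Fold equals 1 when both terms vanish, but also whenever S = I. Changing d cannot separate those cases, and neither can replication or spare reporter range.

Changing F can, because low background favors stimulation and high background favors inhibition. Therefore repeat the titrations at 0, 5 and 50 µM, adjusted to your cells' forskolin curve. A sign change suggests both pathways.

Removing either term exposes the other. At submaximal forskolin, pertussis toxin removes Gi/o input, though not Gz, so a rise above treated vector indicates Gs. Gαs/olf knockout removes S, so suppression indicates Gi, provided forskolin still gives a usable window. Check both with known constitutive receptors.

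How often the terms balance is unknown, so keep the three flat candidates until tested.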